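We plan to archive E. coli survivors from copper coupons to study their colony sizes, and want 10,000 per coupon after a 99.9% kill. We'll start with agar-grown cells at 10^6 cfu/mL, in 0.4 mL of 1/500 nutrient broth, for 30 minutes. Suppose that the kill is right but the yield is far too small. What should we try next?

You want to enlarge a population without softening the selection, and your selecting agent comes from a lasting source. With a set quantity of agent those aims conflict, as each added cell takes a share. With one that is renewed, they may not.

Here the metal probably restores the ions that cells remove, and kills at its surface too. Budgeting copper per cell would overlook that and predict a collapse in killing. You might then pool dozens of coupons needlessly, or cut the exposure and archive cells that had faced a milder challenge.

Try a thicker suspension. On metallic copper, the percentage of E. coli killed can remain about the same between 10^5 and 10^9 cfu/mL, so survivors rise in proportion. At 10^8, expect around 40,000 per coupon. Scrape more plates to get there, because broth-grown cells are harder to kill, and leave the contact time alone. Either change is likely to affect your selection more than density does.

Findings from other labs are uneven, so before archiving, expose 10^6, 10^7 and 10^8 in parallel with inert controls. Use at least three independent cultures, and confirm that the kill stays near three logs.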